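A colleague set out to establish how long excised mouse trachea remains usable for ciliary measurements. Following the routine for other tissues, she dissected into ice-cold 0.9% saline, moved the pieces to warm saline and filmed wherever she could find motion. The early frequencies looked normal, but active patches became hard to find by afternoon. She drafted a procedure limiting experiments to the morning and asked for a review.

The tissue never had potassium or glucose, and its first bath was cold. Chilled plain saline promptly silences over a third of beating cells, and warm saline weakens flow within an hour and ends beating by about six. Her time limit describes the solution she chose. Filming only moving patches hid the early damage, because surviving cells can retain a normal rate.

She should repeat the work as follows.

1. Make up 8.77 g NaCl (150 mM), 0.309 g KCl (4.15 mM) and 1.80 g anhydrous D-glucose (10 mM) to one liter. This supports twelve hours of beating, and calcium, magnesium and buffer can be left out. Glucose matters after the second hour, as without it frequency sinks by around a quarter by the sixth.

2. Use that bath at every stage, including dissection, and maintain the pieces at 37–37.5 °C with no added CO₂. Prolonged refrigeration should be avoided.

3. At each time point, capture a one-second clip at about 300 frames per second to obtain frequency.

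4. Follow it with a ten-second clip at 30 frames per second, counting active cells and tracking 1 µm beads. Directionality is net displacement divided by path length. It exceeds 0.9 over fresh epithelium and approaches 0.2 when beads are merely diffusing.

5. Allow for a frequency gain of roughly a third. This unexplained increase also occurs in rich medium, so later treatments must be judged against untreated pieces from the same animal after the same holding time.

6. Before rewriting the procedure, run a full-length pilot next to L-15 containing 10% fetal bovine serum. Published support is narrow and concerns only frequency, so she should measure drift, flow, viability and pH. Transport can fade by twelve hours even in complete medium.

The final procedure should state that the bath is unvalidated for human samples, cultured cells or longer sessions, and that work requiring extracellular calcium or controlled pH needs the corresponding addition.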